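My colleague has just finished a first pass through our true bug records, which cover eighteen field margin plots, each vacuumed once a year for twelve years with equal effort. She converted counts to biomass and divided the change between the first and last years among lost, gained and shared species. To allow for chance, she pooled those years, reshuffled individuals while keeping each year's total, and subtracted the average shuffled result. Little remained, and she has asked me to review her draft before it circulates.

Records like these come from catching a fraction of the bugs present, so differences between years mix real change with the luck of the catch. Her shuffle cannot separate the two for biomass. If every species halved, the shuffled later sample would also hold half as many bugs, and subtraction would remove the entire decline. Her small remainder therefore says nothing about whether biomass held steady.

She should rebuild the baseline from single catches. For each catch of N bugs, she should draw a Poisson number with mean N/2, pick that many individuals at random without replacement as A, and leave the others as B, redrawing if either is empty. Partitioning A against B and the reverse gives the zero-year controls. Species only in the first half contribute their biomass as a negative loss, those only in the second contribute gain, and shared species account for the rest.

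Crucially, the yearly comparisons must use those very halves, A to A and B to B, with results stated per half-sample. Whole catches are proportionally less noisy.

She should start from each of the first six years, include long intervals, retain those with at least two year pairs, and try other starting windows. Next comes a regression of each component on interval, including zero, with plot, starting year and comparison year as random effects. She can use sign(x)√|x| if residuals have heavy tails. Fitting 1,000 random subsets in which no plot-year recurs gives a median and 2.5th and 97.5th percentiles. Losses that deepen from zero while gains stay flat would indicate real change.

Before circulating it, she should rerun without controls, graph controls and coverage (about 1 − singletons/N) by year, and drop species below 10% and then 30% plot occupancy. Support for artificial halves is slim and aggregated bugs could make them too similar, so real replicates would be a useful check. The draft should add that weather affects catchability and that missing species may still be present.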